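An enzymologist naturally assumes that half a percent of the solvent DMSO is harmless. But where an assay detects product by its displacing a dye from the hollow molecule cucurbit[6]uril, the solvent gets there first. It binds weakly, yet so outnumbers the dye that most of the signal vanishes.

Physiologists similarly trust sorbitol for adjusting the concentration of dissolved particles around isolated lymph vessels. It slows their contractions even when that total stays constant, possibly because the tissue metabolises it. In both cases, something plentiful does more than its assigned job.

**Worked case.**

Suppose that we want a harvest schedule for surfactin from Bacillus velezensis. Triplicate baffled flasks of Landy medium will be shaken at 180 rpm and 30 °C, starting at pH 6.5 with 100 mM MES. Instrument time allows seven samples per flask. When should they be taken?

The schedule will rest on cultures steeped in one unvaried additive, whose minor effects could be large at that dose. Like the solvent and the sorbitol, MES might lower the response, flattening the curve until no harvest time looks worthwhile.

In B. subtilis, 100 mM MES can suppress surfactin and cut mycosubtilin about sixfold relative to MOPS, for reasons unknown. For B. velezensis this is only a suspicion, which flasks of each buffer at the same starting pH would test.

Build the schedule in 100 mM MOPS alone, tolerating a little more drift. Measure pH, biomass and product every 12 hours from 12 to 84 hours. Do not stop at 48, since in B. subtilis surfactin can climb afterwards, whereas mycosubtilin can peak and fall.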